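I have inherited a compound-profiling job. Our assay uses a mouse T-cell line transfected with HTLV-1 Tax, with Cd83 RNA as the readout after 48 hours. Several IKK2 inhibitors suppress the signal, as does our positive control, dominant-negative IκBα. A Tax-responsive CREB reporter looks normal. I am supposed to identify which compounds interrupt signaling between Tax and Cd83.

I should judge each compound against uninhibited cells containing the same amount of Tax protein. NF-κB activity helps keep Tax stable in T cells, so an inhibitor could lower Cd83 just by removing its inducer. Our positive control has the same weakness, and CREB reporters can stay normal when Tax is scarce.

Reports of this effect are mixed, and I cannot assume it carries over to mouse cells. I will therefore first quantify Tax on an unsaturated western blot, using the cultures and harvest that supply the RNA. I will measure Tax mRNA too, since a larger drop in protein would suggest post-transcriptional loss.

If protein declines, I will transfect decreasing amounts of Tax plasmid without drug, topping up with empty vector, and graph Cd83 fold change against measured Tax. Each compound then gets a score of (observed fold change − 1)/(fold change predicted at its Tax level − 1).

Scores far below one support downstream inhibition, whereas scores around one could reflect depletion alone. Wherever predicted induction approaches baseline, I will leave the compound unclassified.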